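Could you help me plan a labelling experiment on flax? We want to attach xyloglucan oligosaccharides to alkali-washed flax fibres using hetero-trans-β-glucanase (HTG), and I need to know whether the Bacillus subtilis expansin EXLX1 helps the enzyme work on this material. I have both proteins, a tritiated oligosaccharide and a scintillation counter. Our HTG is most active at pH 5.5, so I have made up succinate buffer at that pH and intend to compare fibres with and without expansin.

Make up three more buffers first. Expansin's stimulation of HTG is negligible at pH 5.5, so your comparison could dismiss a useful protein. Expect the strongest effect at 4.5 and a moderate one at 6 and 6.8. The evidence is narrow, so check this on your flax.

1. At each of those four pH values, prepare triplicate 20 mg samples with 20 µl of phosphate-buffered saline, with or without 600 ng of expansin.
2. Add 10 µl containing HTG, 1 kBq of oligosaccharide, 0.45 M succinate and 0.1% bovine serum albumin (BSA). Verify the final pH in a larger mock mixture.
3. Incubate sealed for 24 hours at 22°C, within the linear range. Stop with 30% formic acid, remove unattached label with cold and then hot 6 M NaOH (use resistant vessels and face protection), rinse overnight and count.
4. Subtract inactive-HTG blanks and divide counts with expansin by counts without. Adopt the pH with the largest reproducible ratio and counts well above background.

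Always include BSA, since otherwise any protein might help by keeping HTG from sticking to the fibres. Real stimulation survives extra BSA.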